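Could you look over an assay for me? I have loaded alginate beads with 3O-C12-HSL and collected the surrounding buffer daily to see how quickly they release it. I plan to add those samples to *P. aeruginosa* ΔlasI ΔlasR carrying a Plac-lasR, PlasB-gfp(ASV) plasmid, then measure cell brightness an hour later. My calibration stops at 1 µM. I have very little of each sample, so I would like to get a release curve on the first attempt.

Before spending any samples, move the reporter into ΔlasI with chromosomal lasR intact. Plac-lasR sometimes provides no detectable LasR activity, which would mimic beads that release nothing. Labs report mixed experiences, so try both hosts against solvent and 1 µM standard for six hours. Keep yours only if it responds.

Extend your readings to at least six hours as well. GFP(ASV) may have a half-life near six hours, making it slow to level off and slower to fade.

Your calibration may stop short of saturation. Try logarithmic steps from 1 nM through at least 10 µM, verify flattening, and cluster standards around half-maximum.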